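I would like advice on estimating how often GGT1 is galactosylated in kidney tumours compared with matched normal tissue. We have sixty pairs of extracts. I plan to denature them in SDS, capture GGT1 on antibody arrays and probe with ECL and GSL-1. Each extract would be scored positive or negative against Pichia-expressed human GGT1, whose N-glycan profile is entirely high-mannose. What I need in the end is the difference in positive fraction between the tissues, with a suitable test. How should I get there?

Both fractions depend on the cutoff, so settle that before using the extracts. ECL and GSL-1 can bind denatured Pichia GGT1 despite its N-glycan profile. It can even outshine a galactosylated form with ECL, and with GSL-1 as input rises. A cutoff taken from it could turn real positives into negatives in both tissues and erase or distort the difference. Results differ between labs, so find out what your assay does.

1. For each lectin, run the yeast protein, a known positive and buffer alone in triplicate. Use two or three inputs spanning those expected from the extracts.
2. Confirm equal capture with an anti-GGT1 probe.
3. Keep the yeast control for a lectin only if it stays at background while the positive binds.
4. If it fails, the first substitute to try is tissue GGT1 treated with β-galactosidase for ECL or α-galactosidase for GSL-1. Verify the digestion and put it through steps 1 to 3.
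5. Start with a cutoff of the passing control's mean plus three standard deviations. Recheck with any new lectin lot.
6. Score the extracts at comparable GGT1 capture, with both members of a pair on one slide.
7. Because your claim concerns galactose, compare the appropriate galactosidase, Endo H and mock digests of representative positives from both tissues. A mannose-rich sample could otherwise pass as galactosylated. Loss with galactosidase points to galactose, loss with Endo H alone implicates high-mannose glycans, and persistence after verified digestion points elsewhere.
8. For each lectin, count pairs positive only in tumour, b, and only in normal tissue, c. The difference in positive fraction is (b − c)/60. Use an exact McNemar test on those discordant pairs.

Report a difference in galactosylation only where the control passed and the digests support galactose. If no control passes for a lectin, withhold its fractions until one does.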